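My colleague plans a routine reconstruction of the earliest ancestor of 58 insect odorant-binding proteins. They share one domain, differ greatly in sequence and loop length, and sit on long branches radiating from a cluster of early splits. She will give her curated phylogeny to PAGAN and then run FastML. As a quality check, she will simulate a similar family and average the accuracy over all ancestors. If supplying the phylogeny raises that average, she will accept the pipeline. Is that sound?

The average would reassure her about the wrong nodes. In simulated divergent, star-like families with frequent indels, the true guide tree improves almost all of PAGAN's ancestors but worsens those near the root. Her overall score can therefore rise while the one sequence she wants gets worse. Any accuracy score should be read at the target node.

Further curation of the phylogeny will not solve this, because the loss occurs with a perfectly correct tree. Clustal Omega shows it too. With either program, she should withhold the tree for near-root targets and supply it for other nodes. PRANK benefits from the tree at every depth, yet still trails MAFFT L-INS-i and E-INS-i for the deepest ancestors. For real insect proteins, this ranking from simulations is the starting assumption.

I recommend that she replace PAGAN with L-INS-i, the mode suited to a single domain. She should then run FastML on the unedited alignment and her curated phylogeny, using marginal reconstruction, maximum-likelihood indels and a nongap probability cut-off of 0.50.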